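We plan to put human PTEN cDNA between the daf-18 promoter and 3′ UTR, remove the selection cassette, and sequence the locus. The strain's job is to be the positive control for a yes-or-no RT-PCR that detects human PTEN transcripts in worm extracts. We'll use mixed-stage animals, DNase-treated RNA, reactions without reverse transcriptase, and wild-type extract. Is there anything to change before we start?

An intronless insert raises the risk of mistaking genomic DNA for message, but your DNase step and reactions without reverse transcriptase deal with that.

The design does recall a known difficulty, in which a foreign coding sequence under native controls is transcribed without supplying its function. PTEN in exactly this arrangement behaves like a daf-18 null, perhaps because too little protein accumulates. For rescue, people use the native promoter with GFP::T2A, PTEN, the unc-54 3′ UTR and a retained cassette.

That difficulty misleads only when the answer depends on protein activity. Your control has to supply RNA, and this arrangement does produce full-length PTEN mRNA. The worms may well avoid salt like mutants, but their extract will still contain your template. Build the strain as planned and run it beside the wild-type extract.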